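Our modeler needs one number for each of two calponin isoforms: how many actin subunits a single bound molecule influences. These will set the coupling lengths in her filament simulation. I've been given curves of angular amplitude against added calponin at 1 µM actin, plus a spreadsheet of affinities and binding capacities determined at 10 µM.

Her coupling lengths depend on my occupancy axis: inflate it twofold and they roughly halve. The spreadsheet constants may not apply at 1 µM, even with depletion included. That risk is poorly characterized, and clearing one isoform wouldn't clear the other.

Before sending numbers, I'll pellet both under the exact spectroscopy conditions, using tenfold larger volumes and covering every titration point. Measured calponin per protomer becomes v in θ(v) = θsat − (θsat − θ0)(1 − v)^n, with θ0 for bare actin and θsat for saturation. She gets the fitted n, marked as approximate.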